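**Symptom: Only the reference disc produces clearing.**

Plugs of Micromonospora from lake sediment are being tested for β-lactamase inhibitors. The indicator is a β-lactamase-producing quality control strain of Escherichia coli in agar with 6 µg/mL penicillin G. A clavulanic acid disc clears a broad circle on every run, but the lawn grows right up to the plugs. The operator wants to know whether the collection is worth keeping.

**Possible cause:** There may be too little penicillin to expose modest inhibition. Whatever enzyme remains active can probably still protect the lawn. A potent reference disc works regardless, so it cannot rule out this fault.

**Remedy:** Raise the penicillin concentration before discarding anything.

1. Start from 0, 6 and 60 µg/mL, made with 0, 10 and 100 µL of 60 mg/mL stock per 100 mL of agar.
2. Titrate the top dose for your E. coli, choosing the highest that permits even growth. The figure of 60 rests on narrow evidence with Klebsiella and may not transfer.
3. Put plugs from each culture on all three plates. Add sterile plugs, which must give no clearing, and a weak producer if you have one.

**Interpretation:** Clearing confined to the top dose suggests a weak or scarce inhibitor. Clearing on both penicillin plates also marks a candidate, provided the drug-free lawn is unaffected. If that lawn clears too, an antibiotic is present and could conceal an inhibitor. Verify candidates by testing whether methanol extracts block nitrocefin hydrolysis by cell-free indicator extract, alongside a solvent control.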